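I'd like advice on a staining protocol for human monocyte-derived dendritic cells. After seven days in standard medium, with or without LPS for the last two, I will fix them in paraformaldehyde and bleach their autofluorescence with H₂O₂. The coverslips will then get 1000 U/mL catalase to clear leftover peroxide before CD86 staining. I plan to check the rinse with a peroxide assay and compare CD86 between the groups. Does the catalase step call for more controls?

Your rinse check is enough for that step. Catalase complicates interpretation when living monocytes spend a week differentiating in it and mature with LPS. In those cultures, medium peroxide goes down while the intracellular oxidant signal goes up, and oxidants within the cells help lower CD86. Explaining that phenotype takes readings from both compartments and cultures with oxidant suppressors.

Your cells will already be fixed when they meet the enzyme. They can no longer alter their metabolism or differentiation, so catalase is simply a cleanup reagent.

Give every coverslip the same fixation, bleaching and catalase treatment. Wash, compare the rinse with fresh buffer in your peroxide assay, and repeat the cleanup if peroxide remains. Then block and stain, keeping your normal background controls. As with any bleaching protocol, use an unbleached coverslip to confirm that the antibody still recognizes its target after peroxide exposure.

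Image both groups at identical settings, and interpret the CD86 difference as a response to LPS, just as you planned.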